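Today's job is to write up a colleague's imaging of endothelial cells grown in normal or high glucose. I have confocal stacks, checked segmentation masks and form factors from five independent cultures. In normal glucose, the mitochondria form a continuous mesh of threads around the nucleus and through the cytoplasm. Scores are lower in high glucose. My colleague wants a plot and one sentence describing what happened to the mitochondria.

I first consider the starting shape. If the controls were near-round dots, budding could raise perimeter²/(4π × area) during fragmentation, and I would want sizes from electron microscopy before assigning a direction. These controls form a mesh of threads, so that concern does not apply. Breaking a mesh into compact pieces lowers the score, and I can read it normally.

I will plot the paired culture means and estimate the difference. Provided the drop is consistent, my sentence will be, "Mitochondrial networks were more fragmented in high glucose."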